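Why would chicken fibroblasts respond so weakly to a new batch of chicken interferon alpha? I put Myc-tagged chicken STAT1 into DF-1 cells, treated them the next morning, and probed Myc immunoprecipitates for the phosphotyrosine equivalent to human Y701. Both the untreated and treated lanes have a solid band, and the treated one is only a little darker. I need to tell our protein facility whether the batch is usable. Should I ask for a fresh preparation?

Your batch may be fine. Test it on untransfected cells and blot endogenous STAT1 before replacing it. Simply making too much STAT1 can cause phosphorylation at that tyrosine, and a high starting signal makes a real response look feeble. Immunoprecipitation keeps that background along with the tag.

People often blame interferon induced by plasmid DNA, but you need receptor knockouts to tell. Compare parental and IFNAR1-null cells, each with and without treatment, using no DNA, empty vector, and a dilution series of your construct. If empty vector produces a resting band only in parental cells, suspect secreted interferon. If the band tracks STAT1 dose and remains in null cells, suspect overexpression.

On input blots, score the native and Myc-tagged proteins separately as (phospho/total after treatment)/(phospho/total without treatment). Keep the tagged assay only at a dose giving clear parental induction and a faint, unchanged band in null cells.

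Support for this explanation is slim and comes from mouse cells, while some human lines behave cleanly. Neither the artifact nor the benefit of using less plasmid is a given in chicken cells.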